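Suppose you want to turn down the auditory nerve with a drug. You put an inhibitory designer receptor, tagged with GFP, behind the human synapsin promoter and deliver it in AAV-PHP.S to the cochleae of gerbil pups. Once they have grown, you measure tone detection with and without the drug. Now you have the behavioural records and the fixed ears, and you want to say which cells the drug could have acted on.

Many of you will answer, "Neurons, because of the promoter." But deliver this vector to a newborn gerbil's ear and most inner hair cells can express it as well. High local dose may be the reason. Your receptor could therefore sit on both sides of the first auditory synapse.

Would the classic thin section down the modiolus tell you? Picture the hair cells as beads on a spiral necklace. A vertical cut meets just a few beads per turn.

So rotate your cut by ninety degrees. Decalcify, then take slices about 220 micrometres thick, perpendicular to the modiolus. Now you see an arc of beads along with the neurons supplying them. Stain the tag with anti-GFP, the hair cells with anti-calretinin and the neurons with anti-parvalbumin. Clear, take confocal stacks, and count labelled and total cells in both populations, turn by turn. Include untreated animals so that you notice missing cells.

We have little evidence across doses and constructs, so those counts are how you find out about yours.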